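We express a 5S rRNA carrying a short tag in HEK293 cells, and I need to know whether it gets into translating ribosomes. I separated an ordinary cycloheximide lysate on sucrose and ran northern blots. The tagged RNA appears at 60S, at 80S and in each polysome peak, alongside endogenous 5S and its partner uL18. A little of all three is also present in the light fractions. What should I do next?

Profiles like this arise because 5S rRNA is built into the large subunit and stays there during centrifugation. Loosely held RNAs can instead detach, part from their proteins and appear free, and those may need around 2% formaldehyde before lysis. Your tagged RNA tracks uL18 through the polysomes, so continue without fixation.

Divide its polysomal signal by its total signal, and compare that share with the one for endogenous 5S in replicate gradients. As a routine check, treat some lysate with EDTA, which should shift both RNAs out of the polysome region.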